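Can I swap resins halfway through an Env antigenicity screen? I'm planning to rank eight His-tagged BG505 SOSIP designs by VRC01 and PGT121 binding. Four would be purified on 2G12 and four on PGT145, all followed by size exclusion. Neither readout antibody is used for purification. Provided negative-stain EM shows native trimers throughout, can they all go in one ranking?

Passing preparations on EM is common practice, but it checks only overall shape. An Env purification column can shift binding far from its own epitope, so your ranking could partly reflect the resin.

Before any swap, run one small harvest over both resins in parallel, with matched elution and size exclusion. Titrate VRC01, PGT121, 2G12 and PGT145 by replicated tag-capture ELISA at equal loading, looking for changes either way. Confirm differences with another harvest and surface plasmon resonance. For this ranking, purify all eight with the same column antibody.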